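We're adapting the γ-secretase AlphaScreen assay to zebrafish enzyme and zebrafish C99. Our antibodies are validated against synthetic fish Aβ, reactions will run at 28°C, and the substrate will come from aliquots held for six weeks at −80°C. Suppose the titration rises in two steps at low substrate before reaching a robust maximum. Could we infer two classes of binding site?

Most people would ask whether the antibodies recognise the fish peptide, but your validation covers that. I am more concerned by the gap between making the substrate and using it. Purification doesn't fix molecules in one arrangement, and later forms can accumulate even in the cold. Crystallographers see this when isolated single or paired protein molecules turn back into a mixture in the refrigerator.

In the standard assay, frozen C99 can produce just such steps while remaining highly active at saturation, especially after more than a week. The probable explanation is that aggregated Aβ draws beads together and exaggerates small signals. I can only suspect the same of the fish protein, but your second site might be a product of storage.

Before inferring anything, run newly purified C99 immediately, alongside a thawed aliquot. Take real reactions from around the steps through a dilution series, since validation with synthetic peptide won't reveal this artifact. Pursue the two-site model only if fresh substrate gives the steps too, and the measured Aβ falls in proportion to dilution.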